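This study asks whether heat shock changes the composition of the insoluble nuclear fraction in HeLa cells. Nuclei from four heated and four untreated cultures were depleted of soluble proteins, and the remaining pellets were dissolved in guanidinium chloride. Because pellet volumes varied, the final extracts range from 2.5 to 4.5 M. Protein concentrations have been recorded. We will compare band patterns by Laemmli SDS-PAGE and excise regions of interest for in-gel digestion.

Conventional practice would remove the guanidinium first, because it precipitates dodecyl sulfate and interferes with stacking. That adds handling and another chance for poorly soluble proteins to resist redissolving, on the mistaken assumption that untreated lanes must be unreadable. We will load the extracts directly and clear the wells partway through electrophoresis.

**Salt matching.** Every extract will be adjusted to approximately 3 M, since unequal salt makes neighboring lanes migrate differently. For starting volume V and molarity C, weaker extracts will receive V(3 − C)/5 of 8 M stock, and stronger extracts will receive V(C/3 − 1) of water. Protein loads will be calculated after this adjustment.

**Loading.** Four volumes of extract will be combined with one volume of 5× Laemmli buffer, boiled, and loaded without delay.

**Electrophoresis.** Gels will start at 80 V. The operator will wait until two conditions are met: precipitate has appeared in the wells, and the dye front has entered the stacking gel. An earlier stop risks rinsing out sample. The operator will then disconnect the power, flush the wells, and exchange the running buffer in the gel compartment. The run will finish under standard conditions, followed by Coomassie staining. Precipitate will not count as failure, because sufficient protein probably migrates into the gel while the solid remains behind.

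**Acceptance criteria.** Lanes must have uniform widths and discrete bands throughout the size range before excision. Distorted lanes will be repeated at lower volume after the salt matching is verified. Weak lanes will prompt a review of input and a slightly later flush. Samples that still fail, or are too dilute, will be ethanol precipitated.

**Limits.** The procedure has had little validation, and its recovery relative to cleanup is unknown. A reference protein mixture, with and without guanidinium in widely spaced lanes, will test for losses and altered mobility. We will report pattern differences and protein identities, but no absolute amounts.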